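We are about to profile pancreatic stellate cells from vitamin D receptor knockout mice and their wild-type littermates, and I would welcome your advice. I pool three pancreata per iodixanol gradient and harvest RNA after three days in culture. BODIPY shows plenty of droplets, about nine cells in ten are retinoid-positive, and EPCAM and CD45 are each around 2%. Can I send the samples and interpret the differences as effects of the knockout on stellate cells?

Please measure mesothelial cells before sending anything. They coat the pancreas, can share your gradient band, and escape every check you describe. They could be around a third of your harvest, and unequal carryover would mimic a genotype effect. That estimate is tentative, so check both genotypes yourself.

On day three, co-stain for mesothelial GPM6A and fibroblast SCA1, expressing each as a percentage of nucleated cells. Add qPCR for Msln and Upk1b (mesothelium) and Dpt and Ly6a (fibroblasts).

If you find appreciable mesothelium, make SCA1 a required marker in a sort of all samples. Collect retinoid-positive, SCA1-positive, F4/80-negative cells, preferably excluding CD31 and CD45 too. Exclusion alone will not clear mesothelium, and selecting on LY6C or DPP4 loses fibroblast subsets.

Retest the sorted cells, expecting Dpt to persist as Msln and Upk1b drop steeply. As an unvalidated starting standard, aim for SCA1 on at least 90% of cells and GPM6A on fewer than 5%. Check Acta2 against unsorted cultures for sorting-induced activation, and then sequence.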